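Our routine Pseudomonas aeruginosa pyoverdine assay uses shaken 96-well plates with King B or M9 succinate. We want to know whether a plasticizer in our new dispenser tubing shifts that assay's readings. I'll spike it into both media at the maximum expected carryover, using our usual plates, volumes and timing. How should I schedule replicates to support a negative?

All your evidence will come from one vessel type, and tests with a common dependency can mislead in unison. Different tree-building methods, for example, can all misname a bacterium when they rely on one faulty alignment. With pyoverdine, plates in two media can miss inhibition that appears in flasks, possibly because wells are short of oxygen.

That becomes an error only when the negative is extended beyond plates. Your question concerns the plate assay itself, and you are reproducing its conditions exactly.

Go ahead with at least three independent cultures on separate days. Put spiked wells, solvent controls and compound-only blanks on each plate. For each medium, calculate the density-normalized ratio of treated to control signal. If its confidence interval lies within your assay's tolerance, report no substantial effect in that microplate assay.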